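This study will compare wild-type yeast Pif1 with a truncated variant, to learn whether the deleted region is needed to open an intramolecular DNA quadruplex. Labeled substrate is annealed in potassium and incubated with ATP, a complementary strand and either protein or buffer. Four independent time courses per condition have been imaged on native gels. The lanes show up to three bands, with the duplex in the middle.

**Primary outcome.** We will compare the proteins by loss of the intramolecular band, U(t) = 1 − m(t)/m(0), where m is that band's share of all DNA signal in the lane. Duplex yield is unsuitable because an intermolecular quadruplex gives the same product. The proteins could differ greatly in yield without either opening the intramolecular fold.

**Measurement.** Bands will be assigned using protein-free substrate, a duplex standard and lithium annealing, which should reduce the slow intermolecular form. Every species will be plotted as a whole-lane fraction, including at time zero and in buffer controls.

**Comparison.** We will test whether m declines beyond the buffer control for each protein, then compare the proteins. Declining fractions will be fitted to c + A·exp(−kt), with apparent rates reported beside starting abundances. The size and rate of each loss will be compared with duplex gain.

**Interpretation.** Constant m will be reported as no detectable intramolecular unfolding and will prompt a two-tetrad activity control. Conclusions will cover only net unfolding that lasts long enough for capture.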